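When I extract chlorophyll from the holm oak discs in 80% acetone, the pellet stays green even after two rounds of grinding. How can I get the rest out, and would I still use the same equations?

I'd switch to warm DMSO, which penetrates leathery leaves well and needs no grinding, but it does need different equations. Start with fresh discs, cut them into 1 mm strips, and put about 20 to 30 mg in 5 mL in a capped tube. Incubate at 60 to 65 °C in the dark, checking after an hour and then every half hour until no green remains. Holm oak may take several hours, and a tan residue is fine. A second extraction on a few samples should add no more than a few percent.

Cool to room temperature and read promptly against DMSO. For a spectrophotometer with 1 to 4 nm resolution, Wellburn's (1994) equations give, in µg/mL, chlorophyll a = 12.19 × A665 − 3.45 × A649 and chlorophyll b = 21.99 × A649 − 5.32 × A665. Subtract A750 from each reading first to correct for haze, and dilute to keep absorbances around 0.2 to 0.8. Multiply by the extract volume and any dilution, then divide by disc area. DMSO freezes at about 18 °C and carries solutes through skin, so keep it out of the fridge and change splashed gloves at once.

Oak tannins can brown hot extracts, and leaf acids can degrade chlorophyll, so try a few spare discs first. If the extract turns olive or brown, or you need to match earlier acetone work, grind the discs to a fine powder in liquid nitrogen with a little quartz sand and magnesium carbonate. Extract in cold 100% acetone, spin, and repeat until the pellet has lost its green. Add one volume of water to four of pooled extract, and your existing 80% acetone equations apply.

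If you still have the green pellets and have kept them cold and dark, extract them this second way and add the amounts recovered. Otherwise, treat those samples as underestimates, and distrust their a/b ratios too, because the two pigments extract at different rates.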